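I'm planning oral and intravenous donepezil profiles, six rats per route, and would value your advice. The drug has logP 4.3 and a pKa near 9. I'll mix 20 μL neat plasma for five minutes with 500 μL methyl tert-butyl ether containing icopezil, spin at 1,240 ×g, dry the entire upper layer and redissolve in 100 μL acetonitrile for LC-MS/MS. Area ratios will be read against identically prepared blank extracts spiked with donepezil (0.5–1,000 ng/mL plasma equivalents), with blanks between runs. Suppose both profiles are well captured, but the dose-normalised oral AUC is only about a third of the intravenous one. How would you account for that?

At plasma pH, donepezil is mostly protonated, so some could stay behind during extraction, and calibrators spiked afterwards would not correct for that. However, the neutral form is replenished almost instantly as it enters the ether. Your figures give a logD of roughly 2.7, and with 25 volumes of solvent, five minutes should recover most of the drug despite protein binding. More decisively, a molecule in plasma extracts the same way whichever route brought it there. A constant loss cancels in the AUC ratio, and explaining your result would require threefold poorer recovery from the oral samples alone, which is implausible.

The real difference comes earlier in the molecule's journey. An oral dose must cross the gut wall and liver before reaching the general circulation. Donepezil should permeate the intestine well, but it then meets enzymes that readily demethylate, debenzylate and oxidise it.

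I would read your result as a true oral bioavailability of about 33%, most likely reflecting first-pass metabolism, assuming similar systemic clearance at the two doses. These profiles alone cannot separate hepatic loss from gut metabolism or incomplete absorption. Portal vein sampling would help if you need that distinction.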